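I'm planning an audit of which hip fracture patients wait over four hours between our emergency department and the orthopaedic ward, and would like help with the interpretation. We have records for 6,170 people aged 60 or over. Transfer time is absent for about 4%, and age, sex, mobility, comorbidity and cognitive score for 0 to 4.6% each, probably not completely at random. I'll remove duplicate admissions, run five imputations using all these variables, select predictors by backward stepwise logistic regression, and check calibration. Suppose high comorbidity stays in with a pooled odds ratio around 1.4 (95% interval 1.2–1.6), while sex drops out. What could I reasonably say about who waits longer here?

The missing transfer times stand out, because unrecorded transfers may be disproportionately slow or involve sicker patients. But they affect only about 250 of 6,170 people, and your imputation allows for missingness related to recorded characteristics. To erase an odds ratio of 1.4, those few patients would need a strikingly opposite relationship between comorbidity and delay. That is unlikely, and the predictor gaps are similarly modest.

You could reasonably say: "Among hip fracture patients aged 60 or over at our hospital, high comorbidity was associated with about 40% higher odds of waiting over four hours (95% interval 20–60% higher), adjusted for the other retained predictors." Give the actual percentages delayed too, since odds overstate the relative risk when delay is common. For illustration, 30% delayed in the lower comorbidity group would correspond to roughly 37.5% in the higher group.

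Sex dropping out means you found no clear independent association with delay. Patients with high comorbidity are the sensible focus for a case-note review of what holds up transfer.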